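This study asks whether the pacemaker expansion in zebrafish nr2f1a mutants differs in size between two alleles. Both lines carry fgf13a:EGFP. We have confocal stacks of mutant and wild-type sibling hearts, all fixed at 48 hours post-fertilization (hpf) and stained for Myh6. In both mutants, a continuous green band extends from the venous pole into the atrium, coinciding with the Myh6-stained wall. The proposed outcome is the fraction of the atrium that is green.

**Choice of outcome.** We will measure the green fraction as proposed. Domain size becomes misleading when epicardial cells, which can also express this reporter, collect on and within the atrial wall. That happens in nr2f1a;isl1 double mutants, where signal is missing at 48 hpf but can resemble an enlarged pacemaker by 96 hpf. Our hearts were fixed at 48 hpf, before the epicardium has spread over the heart, and the band is already present in muscle. Late epicardial accumulation cannot explain it, so no epicardial reporter cross or lineage tracing is needed.

**Measurement.** An analyst blind to genotype will outline each atrium using Myh6, leaving out the atrioventricular canal and adjacent inflow tract as usual. One EGFP threshold will be applied to all stacks. The score is the green area within the outline divided by the total outlined area.

**Comparison.** Each heart counts as one observation. We will compare each allele with its siblings and then with the other allele, accounting for clutch and reporting confidence intervals. A higher score will be read as greater pacemaker expansion.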